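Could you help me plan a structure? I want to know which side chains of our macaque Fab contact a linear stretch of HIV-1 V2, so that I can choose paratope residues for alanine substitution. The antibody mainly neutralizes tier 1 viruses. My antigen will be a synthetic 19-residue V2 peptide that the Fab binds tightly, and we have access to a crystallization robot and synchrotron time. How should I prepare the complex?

Co-crystallize the Fab with your peptide in the usual way. Polish the Fab by size exclusion, concentrate it to about 10 mg/mL and add roughly a threefold molar excess of peptide. Set up sparse-matrix screens, optimize the hits and cryoprotect the crystals before collecting data. Solve the structure by molecular replacement, searching with the variable and constant domains separately, and build the peptide into difference density. Check its placement with an omit map.

The choice of antigen takes more thought when the goal is a V2 Fab on a whole trimer. Some of these Fabs are seen only on single protomers with one Env but bind another intact, which is why one would try stabilized CH505.N156Q SOSIP before calling them trimer destroyers. Your antigen is a synthetic peptide, however. It has no assembly to lose and no neighboring protomers, and the local contacts are exactly what you want to see.

Set up the peptide trays, and pick your alanine substitutions from the side chains with well-resolved contacts.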